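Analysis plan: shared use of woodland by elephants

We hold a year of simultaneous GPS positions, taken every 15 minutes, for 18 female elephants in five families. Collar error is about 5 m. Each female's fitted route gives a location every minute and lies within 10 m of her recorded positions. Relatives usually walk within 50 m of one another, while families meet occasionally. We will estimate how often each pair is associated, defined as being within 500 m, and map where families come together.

We will calculate association directly from the fitted routes. For each pair, a 15-minute interval will count once if any minute places them within 500 m. The daily rate will be the number of such intervals divided by the days of shared tracking.

Routes fitted one animal at a time can depress rates among companions when the fitting moves positions by an amount comparable to the distance criterion. Our criterion is fifty times the largest shift. An observed separation can change by at most 20 m, so relatives recorded 50 m apart remain far inside the limit. Only records already near 500 m could change status. We therefore need no special treatment of family members and no parallel set of raw rates.

The daily rates will form the network's edge weights, and the midpoints between associated females from different families will form the encounter map. As routine sensitivity checks, we will repeat the calculation at 250 and 750 m and with an alternative movement model. Long collar outages will be excluded, because positions within them are poorly constrained.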